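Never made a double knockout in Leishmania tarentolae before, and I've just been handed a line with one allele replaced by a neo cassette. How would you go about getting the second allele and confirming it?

I'd replace the second allele with a hygromycin cassette flanked by 500 to 1,000 bp of homology on each side. Keep the UTRs needed for marker expression. If possible, take the arms from sequence deleted in the neo allele, so you can't simply swap markers. First confirm the neo junctions by PCR and freeze stocks.

Electroporate mid-log promastigotes with 2 to 5 µg of gel-purified linear fragment, alongside a no-DNA control. Recover overnight in BHI with hemin at 26 °C, then plate on about 100 µg/mL hygromycin plus 50 µg/mL G418, checking those doses on your line beforehand. Keeping both drugs on selects against marker swaps. Expect colonies in one to two weeks, and pick about a dozen.

Confirm both junctions of each cassette using primers outside the homology arms. The decisive test is loss of the coding sequence by internal PCR, with wild type and the single knockout as controls. Back that up with a Southern blot or genome sequencing, and use an add-back to validate any phenotype.

Leishmania often retains an extra copy despite two correct replacements. If yours does, try a third marker or Cas9, which is better for multiple copies. If the gene still persists, suspect essentiality, supply it on an episome, and repeat the deletion.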